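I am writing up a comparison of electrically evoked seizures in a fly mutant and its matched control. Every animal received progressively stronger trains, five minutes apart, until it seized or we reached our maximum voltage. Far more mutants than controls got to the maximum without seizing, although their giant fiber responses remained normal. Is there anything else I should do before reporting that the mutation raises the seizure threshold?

Yes, test whether the resistance survives skipping the weak trains. These can apparently protect flies from later seizures, even after rests, and unequally across genotypes. Randomly divide unstimulated flies of each genotype between your original sequence and one beginning well above the typical seizure voltage, with the same maximum. Compare the fractions seizing within each sequence by Fisher's exact test. Resistance under both supports your claim, whereas resistance only after weak trains suggests an effect of prior stimulation. The evidence for such protection is slim, so check both lines.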